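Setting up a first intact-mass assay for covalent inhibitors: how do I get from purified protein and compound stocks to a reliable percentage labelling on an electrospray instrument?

Incubate protein with excess compound, quench with acid, desalt by reversed-phase LC-MS and compare the deconvoluted peaks. These conditions are a good starting point.

1. Check the protein alone. Inject 5 to 10 pmol, confirm the mass within 1 to 2 Da and note existing modifications.
2. Prepare 2 µM protein in 20 mM HEPES, pH 7.4, with 100 mM NaCl. Avoid detergents, which suppress signal, and DTT or mercaptoethanol, which consume electrophiles. TCEP also reacts with some warheads, so keep it minimal.
3. Add compound to 10 to 20 µM, or 100 to 200 µM for fragments, keeping DMSO constant at 1 to 2%. Run duplicates, a DMSO control and a known labeller.
4. Incubate at a fixed room temperature, sampling at about 15 minutes, one hour and four hours. Quench to 0.5 to 1% formic acid so labelling does not continue in the queue, and keep samples chilled.
5. Use a C4 column at about 60 °C with 0.1% formic acid. Divert salts to waste for a minute, then run 5 to 80% acetonitrile over three to five minutes. Acquire m/z 600 to 2,000 and check carryover with blanks.
6. Sum spectra across all the protein peaks, because the adduct may elute later, and deconvolute with identical settings throughout. Expect the full compound mass for an acrylamide, or that mass minus HCl for a chloroacetamide.
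7. Divide the labelled intensity by the sum of labelled and unlabelled intensities and multiply by 100. Report double labelling separately, as it suggests nonspecific reactivity.

The calculation assumes both forms ionise equally, which is usually reasonable. Verify it by mixing quenched, fully labelled and unlabelled protein in known ratios. Watch total signal too, since precipitation can distort the percentage, and distrust labelling below about 5%.

To rank your best compounds, measure kinact/KI from time courses at several concentrations. Use peptide mapping when you need the site or the protein is too heterogeneous to resolve.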